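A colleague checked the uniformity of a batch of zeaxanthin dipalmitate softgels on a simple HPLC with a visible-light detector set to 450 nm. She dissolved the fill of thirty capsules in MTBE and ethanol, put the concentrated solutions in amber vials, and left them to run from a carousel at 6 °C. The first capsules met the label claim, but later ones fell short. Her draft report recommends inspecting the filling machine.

A peak area reflects only what is still dissolved when the needle draws the sample. Chilled zeaxanthin dipalmitate can lose around half its signal in six hours, probably by crystallizing, even in MTBE mixtures. Amber glass offers no protection against that, so these results cannot yet implicate the machine.

She should bring a late vial to room temperature, mix it, and reinject it. A restored peak would support precipitation. She should then repeat the assay on fresh solutions with the carousel at 20 °C, using 0.1–0.2% butylated hydroxytoluene to suppress oxidation.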